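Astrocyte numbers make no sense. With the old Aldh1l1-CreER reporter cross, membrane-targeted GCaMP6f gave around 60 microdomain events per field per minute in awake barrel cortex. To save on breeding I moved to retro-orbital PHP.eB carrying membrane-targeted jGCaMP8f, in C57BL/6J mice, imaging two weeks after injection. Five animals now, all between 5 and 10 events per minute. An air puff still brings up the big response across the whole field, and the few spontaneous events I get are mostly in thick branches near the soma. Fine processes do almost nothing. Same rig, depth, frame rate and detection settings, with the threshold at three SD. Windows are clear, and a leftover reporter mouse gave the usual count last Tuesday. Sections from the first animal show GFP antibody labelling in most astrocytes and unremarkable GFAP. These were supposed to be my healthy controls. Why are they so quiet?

Your astrocytes are probably normally active, and you're missing the small events. Two weeks is early for systemic PHP.eB, so fine processes may hold too little indicator to clear three SD, even with a newer sensor. Thick branches and air puff responses would survive, just as you see. Antibody staining shows which cells express, but says little about live brightness, and Tuesday's reporter mouse largely clears the rig.

There are three causes worth considering, likeliest first:

- Expression is still too low. Compare raw brightness and baseline noise in fine processes with Tuesday's recording at matched power and gain, then reimage the remaining mice at four to six weeks. Counts rising with brightness would confirm it. If they stay dim, check the titre and injection technique. Usual doses are around 1 to 5 × 10¹¹ vector genomes per mouse.
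- The sensor and detection settings are mismatched. The speed of jGCaMP8f buys little for slow astrocyte events, and size and duration cutoffs tuned on GCaMP6f may reject its signals. Bin both datasets to 2 to 5 Hz and retune detection, in AQuA for example. Recovered events should span neighbouring pixels and several raw frames.
- The new mice are in a different state. This is less likely, but drowsiness or recent anaesthesia suppresses astrocyte calcium. Match habituation and time since surgery, and compare periods with similar movement.

The quickest test needs no animals. Scale down Tuesday's movie and add shot noise until it matches the viral recordings, then run your usual detection. If 60 events fall to around 10, mostly in thick branches, signal quality is enough to explain the gap. Simply lowering the threshold would mostly add false positives.

Treat the current counts as lower bounds. If fine processes stay dim and you need baseline rates, return to the cross. If counts remain low at six weeks despite good brightness, you could also use GfaABC1D-driven lck-GCaMP6f in PHP.eB, which restores your old sensor without the breeding, but check it against reporter mice before trusting its rates. Whichever you choose, controls and experimental mice need the same sensor, dose and expression time, because 60 per minute was specific to your old method.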